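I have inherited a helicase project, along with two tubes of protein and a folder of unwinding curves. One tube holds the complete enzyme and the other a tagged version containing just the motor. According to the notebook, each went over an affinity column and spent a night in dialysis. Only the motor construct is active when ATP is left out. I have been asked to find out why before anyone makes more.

My first instinct is to hunt for a nuclease or for melting by single-strand binding. But that assumes the reaction contains no nucleotide, and all I know is that nobody added any. Dialysis clears free molecules, while bound ones can linger. The complete enzyme cannot reassure me, because the motor alone might hold on differently.

So I will begin with A260/A280 on both tubes, using dialysis buffer as the blank. If the motor is nearer 1 than 0.6, something probably came along with it. I will set aside an aliquot and keep dialyzing the rest until the ratio flattens around 0.6, testing for nucleic acid if it refuses. SDS-PAGE will show whether the protein stayed intact.

Then I need four reactions at one protein concentration: each sample with ATP and each without. If the redialyzed motor works only when I supply ATP, carryover becomes my leading explanation. If it is dead either way, I have probably harmed it. If nothing changes, I return to my first suspects.

I know of little precedent, and naming the bound material would take chromatography or mass spectrometry of a denatured extract.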